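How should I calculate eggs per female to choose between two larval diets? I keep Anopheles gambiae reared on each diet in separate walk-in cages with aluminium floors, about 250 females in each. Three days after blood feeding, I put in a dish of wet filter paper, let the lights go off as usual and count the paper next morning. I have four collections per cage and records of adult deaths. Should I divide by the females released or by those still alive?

**Best answer:** For output per collection, divide by the females alive that night. First, though, collect again with a dim lamp shining on the dish all night, because your egg totals may be too low.

In a large, dark cage with a reflective floor, Anopheles gambiae often lay on the floor. The metal probably resembles water, and a small unlit dish is hard to find. You cannot assume both cages lost the same share, so the apparently better diet may just belong to the cage where more eggs reached the paper.

Do the following in every cage.

1. Two to three days after feeding, lay filter paper over a soaked sponge in a Petri dish about 16 cm wide.
2. Clean and mark several floor patches of known area.
3. Before dusk, set the dish beside the females' resting shelter.
4. Aim a cool lamp at it, using the faintest light that visibly picks it out and limiting spill onto the aluminium. Keep the normal room cycle, and make sure the timer cannot cut the lamp's power.
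5. Next morning, remove the dish, switch off the lamp and count the paper and patches.

Estimate floor eggs as patch eggs × total floor area ÷ total patch area. The capture fraction is dish eggs ÷ (dish eggs + floor eggs). Once it is high and similar for both diets, compare total eggs per living female, preferably with several cages per diet. Your old counts cannot be repaired, because there is no known correction factor.

This advice rests on practical experience in one facility, and no best brightness or colour is established. Alternate settings between collections, including no lamp, and keep the dimmest that captures well. If floor laying persists, a matte floor covering is a sensible fallback.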